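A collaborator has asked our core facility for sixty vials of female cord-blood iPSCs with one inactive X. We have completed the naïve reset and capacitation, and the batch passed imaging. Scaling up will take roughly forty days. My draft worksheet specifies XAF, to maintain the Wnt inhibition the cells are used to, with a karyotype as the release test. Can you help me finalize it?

Make two edits. Under medium, write E8. Despite blocking Wnt, XAF could leave you shipping cells with little XIST, whereas E8 slows that loss.

Under release testing, add XIST RNA-FISH with H3K27me3 immunostaining, because karyotyping cannot detect an eroded X. Record nuclei without either domain as eroded. Never fail a lot solely for biallelic XACT, which recent inactivation can leave behind.

Freeze seed vials now. The medium recommendation is only lightly tested, so stain at week three as well, and return to those vials if erosion keeps increasing.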